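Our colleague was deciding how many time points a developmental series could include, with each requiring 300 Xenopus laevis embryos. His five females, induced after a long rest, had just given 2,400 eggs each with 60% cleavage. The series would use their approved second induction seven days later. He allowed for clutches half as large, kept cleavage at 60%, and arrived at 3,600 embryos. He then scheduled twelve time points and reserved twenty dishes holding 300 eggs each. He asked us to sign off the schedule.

Twelve time points are feasible, but twenty dishes may supply only seven. He has applied his discount to the wrong quantity. Rested females induced again after a week lay about as many eggs as before, because the first ovulation leaves plenty of oocytes in the ovary. Fertilisability is the likelier loss.

He should keep the egg forecast at 12,000 and plan on a cleavage proportion of 0.65 × 0.60 = 0.39. His twenty dishes would then produce about 2,340 embryos while half the eggs went unused.

The required egg count is the embryo target divided by the adjusted proportion. Here, 3,600 / 0.39 is about 9,230 eggs, or 31 dishes. Inseminating everything would take forty dishes and support about fifteen time points.

We recommend keeping twelve, having all forty dishes ready, separating the clutches and scoring cleavage early, since individual females can fail. The 0.65 factor is cautious and less certain than the unchanged yield. He should update it from his own ratio of mean second-session to mean first-session cleavage over several cycles.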